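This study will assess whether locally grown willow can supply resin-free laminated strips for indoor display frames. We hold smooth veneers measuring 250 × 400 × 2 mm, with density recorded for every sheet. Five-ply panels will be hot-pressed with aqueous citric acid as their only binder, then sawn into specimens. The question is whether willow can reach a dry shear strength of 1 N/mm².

The primary assessment will use panels in which each joint pairs an acid-treated face with untreated wood. Treating both faces can cause severe delamination in poplar, so relying on that familiar practice could lead us to reject willow unfairly.

The upper faces of plies one to four will each receive 13.4 g of 50% solution, equivalent to 134 g/m². All remaining faces will stay clean. Veneers will dry at 60 °C for six hours and be stacked with parallel grain. Pressing at 180 °C will run through 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively.

These are unoptimised poplar settings, and it is unknown whether double coating fails through placement or quantity. We will therefore also make replicate panels with 6.7 g and with 13.4 g on each mating face, dried and pressed identically. Comparing the split dose with the primary panels tests placement, while comparing the two double-coated groups tests quantity.

We will report delamination and dry shear for each group, counting separated panels as failures.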